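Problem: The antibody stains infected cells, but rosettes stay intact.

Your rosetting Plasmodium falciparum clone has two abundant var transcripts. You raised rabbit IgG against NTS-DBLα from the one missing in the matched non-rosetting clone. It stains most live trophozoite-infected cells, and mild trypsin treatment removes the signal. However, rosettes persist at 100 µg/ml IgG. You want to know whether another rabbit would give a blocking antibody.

Likely cause: You may have immunized against a passenger. When a cell displays two PfEMP1s, selecting for one carries the other along. Both then give widespread, trypsin-sensitive staining, and the passenger may be the only one missing from the control clone.

Remedy: Bring in the second variant immediately, even if non-rosetting parasites transcribe a little of it. Incubate each variant's NTS-DBLα with uninfected erythrocytes at 100 µg/ml for an hour on ice. Read binding by flow cytometry beside known binding and non-binding domains. Raise IgG against the second protein, stain both clones, and compare the two antibodies with irrelevant IgG for disruption at 0.1–100 µg/ml for an hour at 37°C.

Interpretation: Accept the variant supported by staining, binding and disruption. If your original protein binds, its antibody may simply be non-blocking. If it fails both functional tests, it is probably a passenger. If neither protein binds, check folding and try other domains.

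Reports of co-display are scarce, so check yours by two-color staining with cross-adsorbed antibodies.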